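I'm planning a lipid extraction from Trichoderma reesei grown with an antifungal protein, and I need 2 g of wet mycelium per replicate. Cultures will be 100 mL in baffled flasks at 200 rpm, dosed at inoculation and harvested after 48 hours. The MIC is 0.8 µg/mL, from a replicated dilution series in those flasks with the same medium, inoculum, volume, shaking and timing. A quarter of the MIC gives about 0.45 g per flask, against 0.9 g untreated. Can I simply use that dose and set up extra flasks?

Most people would take the partly inhibitory dose and add flasks to make up the mass, and here that is correct. The approach can fail when the MIC comes from static microplates, because a protein added at inoculation may stop shaken cultures at a tiny fraction of that value. Your dilution series was run under the harvest conditions, so its yields apply directly.

Use 0.2 µg/mL. Dividing 2 g by 0.45 g and rounding up gives five treated flasks per replicate. The same calculation with 0.9 g gives three control flasks. For three biological replicates, prepare fifteen treated and nine control flasks, starting each replicate from its own spore suspension.

Add the protein at inoculation and give the controls the same volume of buffer. At 48 hours, filter and blot the mycelium as you did before, weigh it, and confirm that treated flasks yield about half as much as controls. Pool within each treatment and replicate, freeze promptly, and extract equal masses. You do not need another dose search.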